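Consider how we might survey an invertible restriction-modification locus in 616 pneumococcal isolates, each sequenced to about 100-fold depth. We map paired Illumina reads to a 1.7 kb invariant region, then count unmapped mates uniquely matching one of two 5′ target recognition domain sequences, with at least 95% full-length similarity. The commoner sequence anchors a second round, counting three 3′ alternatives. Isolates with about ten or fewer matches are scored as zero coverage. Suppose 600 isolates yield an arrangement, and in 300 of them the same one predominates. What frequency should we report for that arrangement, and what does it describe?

If my figure proved wrong despite good sequencing, I would first suspect the isolates that dropped out. Strict matching or locally poor coverage could make an intact locus score zero. But only 16 of 616 are unassigned. If none or all of them favoured this arrangement, the frequency would be 300/616 or 316/616, or 48.7% to 51.3%. That barely matters, although I would not call those loci deleted.

The step that depth checks cannot see is the reduction of each culture to one winner. An invertible locus can switch during growth, so the reads may come from a mixture. Choosing the 5′ sequence first could misrank arrangements in nearly balanced cultures, but many isolates would need close counts to shift the total much. Nothing here suggests that, and the read proportions would reveal it.

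I would report 50%, or 300 of 600 typeable isolates, with 16 unassigned. This is the proportion of sequenced cultures in which that arrangement predominates. It does not mean that half of all cells carry it, that it is fixed in those strains, or that it predominated in the host before culture.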